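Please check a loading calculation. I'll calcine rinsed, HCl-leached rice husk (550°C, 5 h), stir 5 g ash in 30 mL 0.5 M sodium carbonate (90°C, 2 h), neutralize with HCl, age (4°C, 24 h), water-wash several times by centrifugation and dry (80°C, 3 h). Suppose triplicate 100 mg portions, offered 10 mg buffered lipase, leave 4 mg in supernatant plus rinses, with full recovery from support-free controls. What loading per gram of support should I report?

The detail that stands out is the carbonate charge. You have 15 mmol of sodium carbonate against roughly 80 mmol of silica, and this mild base will dissolve only part of the ash. With no filtration before neutralization, the product will be a mixture of treated ash and reprecipitated silica. That affects its surface area, but the calculation is unchanged, because you weigh the finished solid and all of it counts as support.

The denominator would be wrong if much of that weight were soluble salt. Neutralization produces about 1.8 g of sodium chloride, but it is dissolved, and several water washes will reduce it to a negligible fraction of the dried material.

For the numerator, the rinses return loosely held enzyme to the unbound pool, and full recovery from the support-free controls shows that lipase is not being lost to the tubes or precipitating from the buffer. The missing material can reasonably be assigned to the support.

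Bound lipase is 10 − 4 = 6 mg per portion, and 6 mg divided by 0.100 g is 60 mg/g. Report a loading of 60 mg lipase per gram of dried support, determined by depletion, with the standard deviation of your three portions. This corresponds to 60% immobilization of the 100 mg/g offered.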